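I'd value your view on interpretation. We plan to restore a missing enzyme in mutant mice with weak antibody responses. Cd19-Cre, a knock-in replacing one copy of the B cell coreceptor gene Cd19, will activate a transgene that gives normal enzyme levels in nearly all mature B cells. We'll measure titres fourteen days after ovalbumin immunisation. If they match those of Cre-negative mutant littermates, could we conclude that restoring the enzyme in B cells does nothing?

Most people would ask about poor recombination, but normal enzyme levels in nearly all the cells answer that. My concern is that the switch is present only in the animals receiving the treatment. Whenever that is so, the result sums what the treatment does and what it costs to install. In flies, for instance, even irrelevant proteins expressed in clock cells can alter daily activity, possibly through the load of making them, and non-expressing controls miss this.

Your installation costs one copy of a gene that helps B cells respond. That may matter more in a mutant than in a healthy Cre stock. The fly driver repo-GAL4, a lethal insertion in repo, increases nerve cord length by nearly half in a mutant whose cord is already elongated, probably through gene dosage. I can't say that your allele behaves similarly, but if it lowers titres, real recovery could bring them just level with the littermates'.

So equal titres would show only that normal responses weren't restored. Rescue has to be judged against mutants carrying the same driver. Breed mutants with one Cd19-Cre copy and no transgene, immunise them alongside the others, and estimate the rescue group's gain over them. Claim no useful effect only if the confidence interval excludes a worthwhile gain.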